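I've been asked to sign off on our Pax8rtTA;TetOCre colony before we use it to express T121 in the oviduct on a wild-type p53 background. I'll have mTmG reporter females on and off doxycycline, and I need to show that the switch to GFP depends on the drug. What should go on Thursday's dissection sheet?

I need organs T121 could hurt, besides the expected Pax8 sites, so thymus goes on the sheet for both groups. Its epithelium recombines with this driver without any drug, and a GFP-free oviduct won't reveal that. This probably accounts for the fatal thymic overgrowth in T121 mice, which occurs even without mutant p53.

I'll co-stain thymus and oviduct for keratin, using Cre-negative reporter siblings for background. If thymic epithelium is green, I'll pilot T121 with and without doxycycline, comparing breathing and thymus weight against Cre-negative littermates.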